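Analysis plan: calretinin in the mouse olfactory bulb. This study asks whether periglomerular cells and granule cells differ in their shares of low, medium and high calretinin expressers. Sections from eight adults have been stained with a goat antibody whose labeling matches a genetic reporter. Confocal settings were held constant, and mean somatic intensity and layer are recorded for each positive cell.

Classification will require confirmation by a second antibody, because correct identification of positive cells does not guarantee equal detection across types. This bias is poorly characterized, and percentile cutoffs cannot remove it. Adjacent sections will be co-stained with the goat antibody and a rabbit antibody, preferably against another epitope. We will assign tertiles separately for each, cross-tabulate them and compare cell types twice, with mice as replicates. An expression difference requires matching directions and disagreement that is small relative to the effect. Unconfirmed differences will be reported as reagent-specific labeling.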